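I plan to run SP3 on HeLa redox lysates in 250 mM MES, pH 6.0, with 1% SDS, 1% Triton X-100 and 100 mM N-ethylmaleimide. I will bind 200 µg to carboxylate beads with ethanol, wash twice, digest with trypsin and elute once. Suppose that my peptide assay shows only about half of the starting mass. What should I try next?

You would have one number covering several steps. In that position, blame tends to land on whichever step looks least plausible on paper, even when the argument against it describes the molecules as they were before treatment changed them.

Here the suspect would be binding, since protein and beads are both negative and the pH is lower than protocols advise. But denatured protein in ethanol probably aggregates onto the beads, whatever its habits in water. You could end up attributing later losses to capture, and titrating a buffer that was doing its job.

Expect around 90% of the protein to bind at pH 6.0, and keep both that pH and the N-ethylmaleimide. A final peptide yield near 50% can come from a perfectly functional preparation, because it also includes washing, digestion and elution.

Measure binding by itself, using the saved supernatant and standards made in the same detergent and ethanol mixture. Multiply concentration by supernatant volume and divide by input mass. If the result is well above 10–20%, check the assay background and DNA shearing, and confirm that you have 2 mg of beads and about 63% ethanol. If it is low, leave binding as it is. Digest with trypsin plus Lys-C, each at 1:100 by mass, in 50 mM HEPES, pH 7.7, then elute twice and pool.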